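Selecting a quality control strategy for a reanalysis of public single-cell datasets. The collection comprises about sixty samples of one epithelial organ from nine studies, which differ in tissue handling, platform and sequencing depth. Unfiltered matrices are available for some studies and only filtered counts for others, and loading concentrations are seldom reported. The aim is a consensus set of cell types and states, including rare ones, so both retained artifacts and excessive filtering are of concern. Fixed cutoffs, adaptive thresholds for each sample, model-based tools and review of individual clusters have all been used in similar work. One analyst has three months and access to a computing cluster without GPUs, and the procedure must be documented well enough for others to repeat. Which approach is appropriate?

Use lenient adaptive thresholds for each sample, followed by cluster review under written rules. Fixed cutoffs transfer poorly across platforms, while automated filtering alone can remove rare types.

Call cells with emptyDrops where unfiltered droplet matrices exist. Apply a floor of about 200 genes everywhere, then flag cells beyond three median absolute deviations for low log counts, low log genes or high mitochondrial fraction, within broad lineages where numbers allow. Run scDblFinder per capture. Its default rate covers only chance doublets, and epithelial neighbors can stay attached even after sorting, so try 20% as a working rate for flagging. Reserve miQC for samples with a clear damaged population.

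Without GPUs, SoupX is more practical than CellBender, but DecontX is my choice here because it also works on filtered counts. Keep the original counts for comparison.

Overcluster each sample, then each study, before integration, with flagged cells still included. Remove clusters dominated by poor quality or mixed lineages only when they lack markers of their own, including proliferation genes. For mixed clusters, also require concentrated doublet calls, higher counts than both parents, and a mean profile that correlates with the parents' average at about 0.99 or above, better than with either alone. Then drop remaining high-confidence doublets and extreme outliers. Require consensus types to recur in several donors and at least two studies, and call the rest provisional, especially stress states that track handling. Attached pairs can recur too, so new intermediates stay provisional until confirmed in situ.

Allow a month each for the pipeline, review, and reruns with stricter and looser thresholds, using known rare types as positive controls. Snakemake, pinned software versions and a table giving every barcode's fate and the reason will make it repeatable.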